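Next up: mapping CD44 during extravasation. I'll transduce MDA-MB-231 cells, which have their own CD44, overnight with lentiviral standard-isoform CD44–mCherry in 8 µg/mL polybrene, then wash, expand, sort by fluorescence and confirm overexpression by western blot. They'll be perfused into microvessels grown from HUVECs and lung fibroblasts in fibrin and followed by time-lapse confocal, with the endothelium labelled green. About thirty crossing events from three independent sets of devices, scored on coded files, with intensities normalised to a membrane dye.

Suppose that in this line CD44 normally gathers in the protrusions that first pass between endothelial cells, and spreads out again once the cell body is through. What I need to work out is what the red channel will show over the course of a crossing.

The red channel reports only the tagged CD44, so the question is whether it will follow the native protein. The standard isoform is the main form these cells already make, and the fusion carries the same hyaluronan-binding domain and the tail that links to actin through ERM proteins. It should be sorted by the same machinery.

Could the extra receptor distort the crossing itself? It might shift how many cells stick or how soon they cross. To change the sequence I see, though, it would have to give them a different way through the wall, or swamp the machinery that localises it. These cells are already rich in CD44 and already cross by pushing protrusions between endothelial cells, so a new route is unlikely. Some surplus receptor spread over the membrane would soften the contrast without moving the site of enrichment. I'm also scoring location within each crossing cell, which doesn't depend on how often crossings happen. Normalising to the membrane dye separates real enrichment from simply having more folded membrane in a protrusion.

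I therefore expect red signal around the outline of the arrested cell, followed by a bright focus in the protrusions that first pass through the green endothelium. The ratio of mCherry to membrane dye will be higher there than on the body still in the lumen. Once the body is through, that focus will fade and the signal will spread around the cell again.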